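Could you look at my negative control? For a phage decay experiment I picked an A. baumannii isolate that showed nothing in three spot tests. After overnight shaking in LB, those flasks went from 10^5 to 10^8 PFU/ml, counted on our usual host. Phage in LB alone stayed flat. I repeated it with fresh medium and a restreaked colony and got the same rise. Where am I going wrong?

Your technique is probably fine, and the phage is replicating on that isolate. In A. baumannii, spot tests can consistently miss infection that works in broth, and a repeatable thousandfold rise rules this strain out as a negative control.

The main alternative is that the isolate releases a prophage that plaques on your usual host. Grow it overnight without added phage and plate the filtrate on that host. Plaques implicate a prophage, while none supports growth of your phage. PCR or a restriction digest of the recovered phage will confirm its identity.

For the decay experiment, use phage in LB alone, or filtered spent medium. If you need live cells, choose another isolate or a receptor mutant, and first check in broth that it neither amplifies nor adsorbs the phage. Do this by titring on your usual host over the full length of the experiment, because a phage can multiply without changing the culture's growth curve.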